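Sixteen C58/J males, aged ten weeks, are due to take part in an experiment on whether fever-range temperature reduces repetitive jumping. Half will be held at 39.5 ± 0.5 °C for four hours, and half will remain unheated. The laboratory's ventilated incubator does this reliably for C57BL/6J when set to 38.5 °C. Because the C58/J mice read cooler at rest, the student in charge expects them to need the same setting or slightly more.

**1. Where should the incubator start, and why?**

It should start at 33.5 °C. At the target, C58/J sits about 6 °C above the surrounding air, whereas C57BL/6J sits only about 1 °C above it. The customary 38.5 °C would drive these mice past 40 °C, and even 37.5 °C could overheat them. The student's reasoning fails because temperature at rest does not forecast temperature under heating. Hyperactivity may supply the extra warmth, but that remains untested. Any unfamiliar strain deserves a similarly low start.

**2. How does the student get from that starting point to a dependable setting?**

He clears the precautionary increments and limits with the veterinarian, implants transponders, and waits three days or more. He then warms two or three pilot animals, logging temperatures every five minutes until the traces flatten and at least every twenty minutes afterwards. Only a flat trace below target justifies an increase, of 0.5–1 °C. If the hottest mouse gets close to 40 °C, he lowers the setting. A reading of 40.5 °C, or any distress, means immediate removal and cooling.

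He accepts the setting when all individual traces remain in range for the full session. This check is needed because 33.5 °C rests on limited evidence from one laboratory and may shift with equipment, humidity, sex or age. It also refers to subcutaneous readings, and the brain can be warmer.

**3. What does the main experiment require?**

He keeps humidity close to 30%, continues monitoring, and gives both groups 0.5 ml saline injections at zero, two and four hours. Afterwards he guards against rebound hypothermia with four twenty-minute stages, at 32 °C, 28 °C, 23 °C and room temperature. He scores jumping only after the mice regain their baseline temperature and finish their short spell of grooming. Any comparison with C57BL/6J should use equal body temperatures and state each strain's incubator setting.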